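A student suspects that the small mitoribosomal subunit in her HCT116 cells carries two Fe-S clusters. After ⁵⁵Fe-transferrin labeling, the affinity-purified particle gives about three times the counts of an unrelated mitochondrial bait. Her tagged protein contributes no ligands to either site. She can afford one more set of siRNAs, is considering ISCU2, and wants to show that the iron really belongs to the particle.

**What should she deplete?** She should target the ligating subunits at both sites. With lysate ⁵⁵Fe per milligram unchanged, resin counts divided by input protein should approach background. Blots must check particle assembly.

**Why not ISCU2?** Its loss drives mitochondrial iron accumulation, which can contaminate resin. Tripling her background would conceal complete cluster loss, and counts might even climb.

**Will that always happen?** No, findings differ among laboratories. Before trusting any ISCU2 experiment, she should test whether the knockdown raises lysate iron and the unrelated bait's counts.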